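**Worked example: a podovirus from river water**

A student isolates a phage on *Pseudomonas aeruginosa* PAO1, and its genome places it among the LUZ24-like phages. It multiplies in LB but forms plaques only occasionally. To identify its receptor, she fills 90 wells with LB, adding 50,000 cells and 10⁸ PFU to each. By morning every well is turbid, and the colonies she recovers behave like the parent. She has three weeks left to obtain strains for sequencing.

Sensitive survivors point to unsuitable conditions, so repeating the plate with fewer cells is unlikely to help. Some LUZ24-like phages bind the polysaccharide Psl, and exponential cells in LB display roughly a tenth as much as cells in minimal medium. Overnight LB cells have plenty and are a misleading guide.

She should compare LB with MOPS medium containing 20 mM acetate, calcium and iron. Cultures start at 10⁵ CFU/mL, with and without one phage per cell, and are read for 24 hours at 37°C. She needs visible clearing and a low ratio of infected to control curve area. This check is essential because the link to Psl abundance is correlational and laboratories report mixed results.

If acetate medium clears, she uses it for everything afterwards. She precultures to OD600 0.5, repeats the plate for 36–48 hours, and adjusts the inoculum until 20–80 wells stay clear. Survivors from independent cultures are streaked three times, retested and sequenced with the parent. Receptor mutants should adsorb almost no phage, and complementation should restore adsorption and plaquing.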